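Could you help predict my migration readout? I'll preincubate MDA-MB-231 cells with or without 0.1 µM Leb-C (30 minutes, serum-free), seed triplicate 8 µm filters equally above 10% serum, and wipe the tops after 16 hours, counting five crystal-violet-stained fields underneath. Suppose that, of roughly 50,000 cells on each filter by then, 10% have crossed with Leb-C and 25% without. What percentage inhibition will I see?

If I imagine this giving the wrong number despite tidy triplicates, I first suspect the counting: a crowded control underside could hide cells and shrink the apparent inhibition. Your figures put 12,500 cells underneath without Leb-C and 5,000 with it. Assuming a standard 0.33 cm² insert, that is about 380 versus 150 cells per mm². At roughly 500 µm² per spread cell, the control is only about a fifth covered. Serious undercounting would need something approaching confluence, so I can dismiss that.

Next I wonder whether Leb-C could reduce attachment or survival, since wiping the tops would erase the evidence and fewer cells would look like slower migration. But you specify about 50,000 cells on each filter at the end, so unequal totals cannot explain this difference. Even a 10% mismatch would move the result by only about four percentage points.

I therefore expect the field counts to track the fractions that crossed, giving 100 × (1 − 10/25), or about 60% inhibition. In a field of 0.5 mm², that would be roughly 190 control cells against 75 with Leb-C.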